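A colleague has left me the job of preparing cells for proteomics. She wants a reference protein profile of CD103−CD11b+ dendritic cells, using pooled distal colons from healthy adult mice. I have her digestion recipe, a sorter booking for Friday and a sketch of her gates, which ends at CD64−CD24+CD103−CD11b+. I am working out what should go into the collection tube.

Normally I would trust CD64 exclusion, but it would put macrophage proteins into her profile. Something like 30% of this colonic gate carries CD14, partly dendritic cells and partly atypical macrophages negative for CD64, F4/80, CD88 and CX3CR1. Dumping CD14 would cost me those dendritic cells too. I need CD14 and CD26 plotted together, so I can collect CD14−CD26+ and CD14+CD26+ cells and leave CD14+CD26− cells behind. Since the evidence is from a single laboratory, I will first check that the rejected cells are the vacuolated, strongly phagocytic ones.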